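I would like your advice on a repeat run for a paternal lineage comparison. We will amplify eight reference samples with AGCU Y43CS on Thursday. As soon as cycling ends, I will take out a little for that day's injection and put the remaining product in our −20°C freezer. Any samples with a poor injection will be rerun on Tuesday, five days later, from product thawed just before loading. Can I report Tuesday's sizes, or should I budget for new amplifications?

You can report them, subject to your usual run controls.

Delayed reruns with this kit become a problem when the product waits unfrozen and untreated. Taq is still active after cycling, and it produces a peak about one base longer than the true allele. At susceptible loci, that peak grows in the refrigerator and can replace the allele within a few days on the bench, giving a clean but false off-ladder or microvariant call. Your products will be at −20°C from the end of cycling. That prevents the shift for at least a week, and you need only five days.

The ordinary rerun procedure is therefore all you need.

1. On Thursday, remove the portion for injection, seal the remainder and freeze it at once, as you intend. Keep the positive and negative amplification controls with the samples, protected from light.

2. Review Thursday's traces and list the samples that need another injection, such as those with a failed size standard or poor resolution.

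3. On Tuesday, thaw those products and the controls when the instrument is ready. Mix them and spin them down briefly.

4. Prepare them with formamide and internal size standard in the volumes your protocol specifies. Denature, chill and inject as usual, with an allelic ladder in the same run. Return leftover product to the freezer.

5. Confirm that the size standard and ladder pass, the positive control gives its expected haplotype, and the negative control is clean.

6. Call alleles with your normal bins and thresholds. Handle any off-ladder peak by your standard confirmation procedure, just as you would on Thursday, and record which injection supplied each result.

Five days of frozen storage gives you no reason to spend more extract or reagent. Rerun from the frozen products and use Tuesday's sizes in the lineage comparison.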